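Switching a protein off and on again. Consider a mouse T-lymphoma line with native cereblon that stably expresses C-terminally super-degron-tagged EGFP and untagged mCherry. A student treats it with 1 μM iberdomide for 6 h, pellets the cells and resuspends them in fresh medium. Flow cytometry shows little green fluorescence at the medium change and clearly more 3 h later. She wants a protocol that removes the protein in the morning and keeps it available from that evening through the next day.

Calling this recovery would mistake a temporary rise for a lasting one. After 100 nM to 1 μM iberdomide, tagged EGFP climbs at 3 h and drops again by 6 h, and a second wash does not prevent the drop. Drug retained in the cells may be responsible, although that is unproven and more intensive washing is untested.

The remedy is a lower dose. Mouse cereblon's poor recruitment of substrates encourages generous dosing, yet 10 nM halves this reporter every 20–40 minutes at first and leaves only about 10–15% at 6 h. A hundred times more drug is barely faster and removes just a few more percentage points.

First, treat for about 6 h at 10 nM. For a new line, include 1, 3 and 30 nM, and carry every dose through washout, because the point between 10 and 100 nM where relapse begins is unknown.

Second, rinse and transfer the cells to drug-free medium. Wash vehicle cultures identically, and leave other cultures in drug to show the depleted level.

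Third, sample before treatment and at 0, 3, 6 and 24 h after washout. The 6 h sample exposes relapse. Add earlier samples if a recovery rate is needed.

Fourth, gate on mCherry-positive cells and calculate (EGFP − background)/mCherry from geometric means. Divide by the vehicle value.

Finally, keep the lowest dose that depletes sufficiently and whose 6 h and 24 h values remain near or above its 3 h value. If the signal falls back, reduce the dose before adding washes, and do not fit a steadily rising curve.

At 10 nM, the student can expect roughly 70% of baseline within 3 h and a similar level the next day. She should not plan on full restoration, and she must confirm degradation afresh if she replaces EGFP with another protein.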